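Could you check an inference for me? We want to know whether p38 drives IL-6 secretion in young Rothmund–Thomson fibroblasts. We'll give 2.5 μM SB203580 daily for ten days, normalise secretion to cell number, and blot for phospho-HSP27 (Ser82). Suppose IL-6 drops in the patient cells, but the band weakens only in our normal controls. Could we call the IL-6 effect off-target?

That argument treats an unchanged signal well downstream of an enzyme as proof that the enzyme is still working. Wherever other routes can reach the same endpoint, the signal may survive a complete block, whatever it does in control cells.

Ser82 is open to kinases outside the p38–MK2 route, so you might dismiss a real role for p38 in secretion. In fact, limited evidence shows that Rothmund–Thomson fibroblasts can keep this band undiminished with p38 inhibited, even as it fades in normal cells. Nobody knows why.

Probe the same lysates for total MK2, which p38 phosphorylates directly, resolving 45–50 kDa well. You need a doublet in the vehicle lane. If its upper, activated band survives treatment, check your drug and dosing. If that band goes and the lower one stays, p38 is inhibited, and the HSP27 result gives you no grounds for an off-target claim.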